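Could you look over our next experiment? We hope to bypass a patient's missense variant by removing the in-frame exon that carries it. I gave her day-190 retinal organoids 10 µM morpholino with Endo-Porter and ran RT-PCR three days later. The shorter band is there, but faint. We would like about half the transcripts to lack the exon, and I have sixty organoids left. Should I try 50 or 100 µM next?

Stay at 10 µM and give the treatment a month. In mature retinal organoids, skipping can keep accumulating for weeks, so day three says little about what your oligo can achieve. One dose may reach about a third by week four, and weekly dosing may pass your target. Both concentrations you propose risk injuring the cells you hope to rescue.

Divide the organoids among one dose, four weekly doses and a control oligo on each schedule. Collect three per group at weeks one, two and four, and hold the rest. Note every feed, and monitor lactate dehydrogenase in the medium. Score each lane as 100 × skipped / (skipped + full-length), then confirm with exon-specific and total-transcript qPCR.

If you are short of half but still climbing, continue dosing the reserves. Assess rescue late, and include a protein blot, because preserving the frame does not guarantee normal abundance.

These expectations rest on little evidence and may not transfer to her line or exon. Your three harvests will show whether they do.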